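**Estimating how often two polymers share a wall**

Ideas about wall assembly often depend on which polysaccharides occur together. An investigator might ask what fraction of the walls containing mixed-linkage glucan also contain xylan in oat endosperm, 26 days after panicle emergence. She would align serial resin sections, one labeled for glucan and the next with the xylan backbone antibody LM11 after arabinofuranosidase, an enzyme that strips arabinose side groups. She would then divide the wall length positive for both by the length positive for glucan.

This fraction would come out too low. In such oat sections, the enzyme leaves xylan largely invisible in three to four cell layers beneath the aleurone, the outermost layer of the endosperm. These layers label strongly after NaOH. Any glucan-positive walls among them would be mistaken for a separate, xylan-free class.

The xylan section should therefore receive 0.05 M NaOH for 90 minutes at room temperature, following 30 minutes in 2 M urea and a thorough buffer wash. It is rinsed until neutral, blocked and labeled with LM11. A companion section, treated likewise but digested with 1 mg/mL xylanase for one hour before blocking, should be blank at the same imaging settings. Any surviving signal must be explained before walls are counted.

The calculation supports statements about where both polymers are detected. It cannot give their proportions within a wall, partly because the completeness of xylan exposure and retention after alkali is an open question. Calculate the overlap from the NaOH image, scoring each wall simply as labeled or unlabeled.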